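An influence can be invisible while a system is at rest. In smooth muscle, a hormone that inhibits calcium-activated potassium channels seems inert, because few are open and its own calcium signal opposes the inhibition. Hold calcium high first, and the inhibition is plain. The test has to create the state in which the effect shows.

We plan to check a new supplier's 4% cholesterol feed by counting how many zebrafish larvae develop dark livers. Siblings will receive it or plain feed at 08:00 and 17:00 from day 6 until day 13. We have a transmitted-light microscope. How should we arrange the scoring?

Scoring straight from the feeding tank would test unchallenged animals, inviting an underestimate.

| Muscle | Larvae |
|---|---|
| Hormone | Dietary cholesterol |
| Resting cell | Recently fed animal |
| Imposed high calcium | Fasting |
| Inhibition overlooked | Good feed judged weak |

The match is one of logic only. Why fasting darkens these livers is unproven, and its timing is known from observation.

Allow about 48 hours, since 24 still misses roughly a quarter of responders. Feed at 08:00 on day 13, transfer both groups to food-free water at 10:00, and image at 10:00 on day 15 with fixed illumination. Confirm that the plain-feed group remains clear.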